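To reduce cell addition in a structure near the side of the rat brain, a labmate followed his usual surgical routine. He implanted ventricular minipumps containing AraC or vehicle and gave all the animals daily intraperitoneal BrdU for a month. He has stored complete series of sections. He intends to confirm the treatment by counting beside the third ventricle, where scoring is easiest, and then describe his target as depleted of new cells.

Injecting the BrdU was the right choice, but the proposed check cannot support the word "depleted." Ventricular AraC mostly suppresses progenitors close to the ventricles. It can work well there while leaving a lateral structure untouched, even after a month, probably because it is cleared before penetrating far. The evidence is preliminary and sets no boundary in millimeters, so his own sections must settle the matter.

He should count the target as well as the periventricular tissue in every brain. He should then work out 1 − (mean AraC count ÷ mean vehicle count) separately for the two regions, which gives the fraction of labeled cells lost.

A reduction in both lets him go on and report the target's own figure. A reduction in neither sends him back to the delivery and dose. A reduction only beside the ventricle indicates a working pump that probably missed the relevant progenitors. In that case, he should switch targets or try local infusion and validate it afresh. Any unchanged function in these rats would leave the role of the target's new cells untested.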